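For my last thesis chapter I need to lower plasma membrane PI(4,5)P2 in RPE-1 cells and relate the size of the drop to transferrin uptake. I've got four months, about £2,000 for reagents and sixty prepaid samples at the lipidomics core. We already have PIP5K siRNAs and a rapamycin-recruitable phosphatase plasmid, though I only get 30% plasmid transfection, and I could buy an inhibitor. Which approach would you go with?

I'd use the recruitable phosphatase and make this a single-cell imaging experiment. It depletes plasma membrane PI(4,5)P2 within a minute or two, and 30% transfection is plenty when you measure the drop and uptake in the same cell. Untransfected neighbours become internal controls.

- Cotransfect the phosphatase, its membrane FRB anchor and a little PLCδ1-PH or Tubby-C reporter, leaving far red free for transferrin. If your construct is Pseudojanin, use the version with only the 5-phosphatase active, to avoid also removing PI4P.

- Serum-starve for 30 minutes, image a baseline, then add 100 nM rapamycin for two to five minutes at 37 °C and image again.

- Add about 25 µg/ml Alexa 647 transferrin for five minutes, chill, acid-wash, fix and revisit the same positions.

- Plot uptake against the fall in the reporter's membrane-to-cytosol ratio. Variable expression should provide a range of depletion, which you can widen by titrating phosphatase DNA. Aim for 30 to 50 cells per condition in each of at least three experiments.

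- Include a phosphatase-dead control with rapamycin, and measure surface transferrin binding at 4 °C.

Don't send unsorted transient transfections for lipidomics, because even complete depletion in 30% of cells lowers the total by 30% at most. Instead, spend the first month establishing the imaging while making a sorted lentiviral pool carrying both components. Check your selection marker, since hTERT RPE-1 cells are often already resistant to puromycin and hygromycin. Use about twelve core samples for a pilot and the rest for a replicated time or dose series. That gives biochemical support, although it measures whole-cell PIP2. If the pool isn't ready by week eight, sort transient transfectants.

Keep the siRNAs for a test of chronic depletion, though cells can compensate and PIP2 may barely move. Combined PIP5Kα/γ knockdown can also lower PI, hiding a loss in the usual PIP2/PI ratio. That may not happen in RPE-1, so check PI against its internal standard and cell number. Other normalizers may be too noisy to size a modest drop, so if the phosphatase fails, I'd buy a pan-PIP5K inhibitor. It needs its own validation, starting with a 30-minute dose series into the micromolar range and the same PI check. Skip PI4KIIIα inhibitors, which often spare resting PI(4,5)P2.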